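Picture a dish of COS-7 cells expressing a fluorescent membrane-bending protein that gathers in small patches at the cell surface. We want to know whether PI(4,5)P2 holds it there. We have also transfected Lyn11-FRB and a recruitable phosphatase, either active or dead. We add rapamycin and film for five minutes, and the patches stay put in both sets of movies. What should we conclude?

Ordinarily, you would set each cell's first frames to 100% and compare the curves. That hides anything the anchor did beforehand, and the dead control shares the anchor. Lyn11-FRB can itself reduce a protein's membrane localization, perhaps leaving only the most stubbornly bound molecules. We don't know how often this happens, so we check.

Prepare cells with protein only, protein plus anchor, and everything together, keeping expression, DNA amount and timing equal. Look at the patches. Then divide mean membrane intensity by the sum of the membrane and cytosolic means, and multiply by 100. Compare those raw scores, using free EGFP as your floor. Suppose the floor is 15 and the anchor drags you from 45 to 20. Total release would now leave 75% of the starting signal!

Next, ask the question with no anchor present. Co-express constitutively active 5-phosphatase IV for roughly 14 hours, alongside inactive-enzyme and protein-only controls. Verify separately that a PI(4,5)P2 probe detaches and a phosphatidylserine probe remains. If only active enzyme displaces your protein, that supports lipid dependence, although it doesn't establish direct binding.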